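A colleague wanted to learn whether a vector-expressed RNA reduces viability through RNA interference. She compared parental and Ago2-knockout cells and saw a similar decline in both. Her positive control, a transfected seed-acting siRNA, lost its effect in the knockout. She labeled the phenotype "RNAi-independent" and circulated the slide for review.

Deliver the positive control the way you delivered the transcript. Ago2 loss can disable a transfected siRNA yet leave expressed shRNAs working. Run at least two seed-acting shRNAs against a scrambled hairpin in each genotype, matching vector, selection and timing and verifying expression. Your result counts against RNAi only if the knockout rescues these controls. Until then, the slide should read, "Ago2 is not required in these cells; RNAi remains possible." Findings differ between labs, so compare both delivery routes to see whether your cells show this mismatch.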